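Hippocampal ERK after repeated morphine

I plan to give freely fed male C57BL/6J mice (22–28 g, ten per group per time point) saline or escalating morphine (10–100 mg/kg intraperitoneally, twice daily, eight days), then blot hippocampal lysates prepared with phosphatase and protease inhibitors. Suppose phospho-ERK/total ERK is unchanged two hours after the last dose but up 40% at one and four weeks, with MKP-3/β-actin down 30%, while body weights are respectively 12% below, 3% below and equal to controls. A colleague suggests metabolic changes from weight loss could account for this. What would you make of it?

Energy deficit can affect hippocampal signalling through glucose, insulin, leptin and corticosterone, so the useful check is whether the ERK change follows the deficit. Here they run in opposite directions. When the mice are 12% lighter, phospho-ERK is unchanged. It is up 40% when the gap has shrunk to 3%, roughly 0.75 g, and is just as high at four weeks, when the gap has gone.

A response to refeeding might contribute at one week, but should fade as weight recovers. Your colleague's explanation would need a moderate, brief weight loss to leave a delayed effect that persists undiminished through weeks of free feeding at essentially normal weight. That is much less plausible than a lasting neural adaptation to eight days of high-dose opioid.

Weight loss is therefore an unlikely explanation. I would read the result as a persistent rise in hippocampal ERK phosphorylation that emerges during morphine withdrawal, with the 30% fall in MKP-3, an ERK-selective phosphatase, consistent with reduced dephosphorylation.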